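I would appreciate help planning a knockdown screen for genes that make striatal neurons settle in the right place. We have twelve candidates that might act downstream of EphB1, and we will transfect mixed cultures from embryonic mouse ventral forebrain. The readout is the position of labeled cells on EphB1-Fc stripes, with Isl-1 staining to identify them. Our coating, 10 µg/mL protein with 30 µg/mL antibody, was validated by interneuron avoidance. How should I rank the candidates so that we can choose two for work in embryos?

Establish a coating on which control striatal neurons accumulate before you knock anything down. Pilot 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG next to your existing mixture. Interneuron avoidance validates only repulsion, and striatal arrest can need considerably more protein. If control cells are already evenly distributed, losing an essential stop gene may change nothing, and you would discard your best candidate.

Pair both coatings with Fc-only stripes of equal molarity and antibody concentration. Convert soma counts to densities and compute D_on/(D_on + D_off) for each population. Proceed when control-transfected striatal cells score clearly above 0.5, interneurons below it, and Fc controls close to it. Little is known about the exact threshold, so use one protein lot and surface for both pilot and screen.

At that dose, rank knockdowns by how reproducibly they bring striatal preference back toward 0.5. Before committing embryos, follow the leading candidates by time-lapse imaging. Choose those whose knockdown keeps cells moving across the stripes, since altered adhesion or attraction could also lower the score.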